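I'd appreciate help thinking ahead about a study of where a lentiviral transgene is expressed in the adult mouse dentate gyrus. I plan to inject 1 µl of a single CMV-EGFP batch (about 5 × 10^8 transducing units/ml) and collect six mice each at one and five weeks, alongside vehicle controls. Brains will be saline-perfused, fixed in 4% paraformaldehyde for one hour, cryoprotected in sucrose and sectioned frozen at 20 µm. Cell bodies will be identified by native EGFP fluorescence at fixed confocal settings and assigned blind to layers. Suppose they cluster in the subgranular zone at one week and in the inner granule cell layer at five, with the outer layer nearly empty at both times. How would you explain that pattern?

The geography is informative, because the dentate gyrus is layered roughly by cell age. Progenitors and neuroblasts occupy the subgranular zone, their offspring move a short distance into the inner granule layer over several weeks, and the outer layer contains mostly older, developmentally born neurons. An integrated vector stays with those cells as they mature.

I would consider whether native fluorescence is missing dim cells, particularly as one hour of immersion fixation is light and could allow some soluble EGFP to escape. To create your pattern, though, that loss would have to spare one band of cells at one week and a neighbouring band at five, with identical processing and settings. General signal loss is unlikely to do that. CMV activity can be weak in mature granule neurons, so a threshold could sharpen the contrast, but that would still reflect a real difference in expression. Anti-GFP staining on a few sections would show how much lies below it.

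Access is the other consideration. Lentiviral particles spread poorly through densely packed cell bodies and may track along the hilar border, favouring the subgranular zone. That could contribute to the initial preference, but it would not by itself explain why the label later shifts out of that zone. Slower expression in stationary neurons would also require the early cells to disappear or go dark, which is a less economical explanation.

My reading would be that the vector preferentially labels subgranular progenitors and immature neurons, which then mature and settle in the inner granule layer by five weeks. Lentivirus can enter nondividing cells, so the nearly empty outer layer indicates little detectable expression there, without proving that it was never transduced. Since the time points use different mice, movement remains an inference. You could confirm it with Sox2 and doublecortin at one week, NeuN and calbindin at five, and a BrdU pulse around injection.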